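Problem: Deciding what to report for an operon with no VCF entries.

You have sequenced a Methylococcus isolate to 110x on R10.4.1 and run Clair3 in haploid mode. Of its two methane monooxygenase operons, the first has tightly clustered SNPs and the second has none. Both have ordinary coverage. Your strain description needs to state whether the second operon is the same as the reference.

Mark it unresolved until you have evidence specific to that copy. Long duplicates rich in variants can trade reads during alignment. Coverage stays level while true bases are diluted enough for Clair3, and most alternatives, to skip them.

**Check:** View base counts across both operons and compare them with single-copy DNA. Substantial mixtures point to mismapping, especially where one base belongs to the sister operon. Count these uncalled sites when judging how variable the region is.

**Fix:** Rerun with Medaka and the matching basecaller model. Support for its advantage is limited, so verify the outcome directly. Extract reads reaching well into each operon's unique flanks, preferably both, and count how many you have. Build a consensus for each copy from those reads, or assemble across the operons de novo. The mixtures should clear. If they do not, look for a third copy or a second strain.

**Report:** Write "identical" only if the second operon's own consensus matches the reference with nearly unanimous read support.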